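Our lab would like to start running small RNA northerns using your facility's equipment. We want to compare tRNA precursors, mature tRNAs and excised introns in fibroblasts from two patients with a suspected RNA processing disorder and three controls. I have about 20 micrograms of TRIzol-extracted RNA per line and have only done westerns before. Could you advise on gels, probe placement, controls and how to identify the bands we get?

I'd use 10% polyacrylamide gels with 7 to 8 M urea and probe each membrane sequentially with biotinylated DNA oligos. Detection with streptavidin-HRP will feel familiar from westerns. Practice on spare control RNA first.

1. Load 5 µg per line, leaving enough for repeats, with all five samples and a low range RNA ladder on one gel. Heat in formamide buffer at 70°C for five minutes, flush the wells, and stop with the bromophenol blue about three quarters down.

2. Transfer to positively charged nylon in 0.5x TBE and UV crosslink. Human tRNA introns are often only about 12 to 25 nt, so for those, a 15% gel with neutral nylon and EDC crosslinking can improve sensitivity. EDC needs a 5' phosphate, so treat the RNA with T4 polynucleotide kinase first, and keep UV for circles.

3. Choose intron-containing tRNAs such as Ile-TAT, Tyr-GTA, Leu-CAA and Arg-TCT. Using GtRNAdb, design probes of roughly 20 to 25 nt against each exon and the intron, plus a leader or trailer. Introns differ between gene copies, so check which loci you cover.

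4. Hybridize overnight at 37 to 42°C and wash in 2x SSC with 0.1% SDS. Probe introns first, because the strong mature signal is hard to strip, and image after stripping to check for carryover.

5. Normalize to U6 or 5S, include an intronless tRNA, and compare precursor to mature ratios on unsaturated exposures. Confirm differences in independent cultures matched for passage and confluence, since precursor levels follow growth.

6. Identify bands by size and probe pattern. Mature tRNAs run at about 75 to 90 nt and lack intron signal. Unspliced precursors are longer and bind exon and intron probes. Free exons, about 35 to 50 nt, bind just one exon probe, while excised introns bind only the intron probe.

Free introns may be undetectable in healthy cells. If precursors are also faint, try LNA probes or phosphorus-32 labeling before spending more patient RNA.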